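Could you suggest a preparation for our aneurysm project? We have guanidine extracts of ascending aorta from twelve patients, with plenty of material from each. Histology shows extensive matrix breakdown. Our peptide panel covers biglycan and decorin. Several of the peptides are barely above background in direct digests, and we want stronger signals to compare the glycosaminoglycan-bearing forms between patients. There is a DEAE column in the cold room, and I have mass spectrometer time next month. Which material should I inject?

Most people would run the DEAE column and digest the high-salt peak, and that is the right choice for you.

It backfires when proteolysis separates the measured region from the glycosaminoglycans that hold it on the resin. Versican and aggrecan G1 fragments in aneurysms elute early for this reason, leaving less G1 signal than in the starting extract. You are measuring chain-bearing biglycan and decorin, which are exactly the molecules the column retains. Go ahead as follows.

1. Dialyse each extract into buffer containing 150 mM NaCl at pH 7.5, since residual guanidine interferes with binding. Set aside some input for comparison.
2. Load the column, wash it and apply a salt gradient. Save the flow-through and the early peak, at roughly 250–600 mM, until you know the run has worked.
3. Pool the late peak, at roughly 650–900 mM. Locate its edges using absorbance at 280 nm and a dimethylmethylene blue assay for glycosaminoglycans, applying the same criteria to every patient.
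4. Exchange the pools and inputs into digestion buffer, then deglycosylate and trypsinise them identically.
5. Desalt the digests and inject equal peptide amounts. For the first few patients, divide each target's late-peak intensity by its input intensity. Expect a severalfold gain, perhaps around tenfold, although individual peptides will vary and many other proteins will remain.
6. Immunoblot the saved fractions to confirm that biglycan and decorin favour the late peak. If their chain-bearing forms appear in the flow-through, check the dialysis and column capacity.
7. Analyse the remaining late pools in random order, and compare each peptide across patients.

Report the results as relative abundances of glycosaminoglycan-bearing biglycan and decorin in the enriched material. The matrix breakdown on your slides gives you no reason to change this plan.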